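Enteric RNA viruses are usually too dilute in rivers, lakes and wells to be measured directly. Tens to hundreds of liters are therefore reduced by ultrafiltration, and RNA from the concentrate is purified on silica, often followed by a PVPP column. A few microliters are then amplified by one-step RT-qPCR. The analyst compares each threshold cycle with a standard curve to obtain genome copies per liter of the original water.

The reaction mix should contain T4 gene 32 protein at 25 ng/µL as well as non-acetylated BSA at 400 ng/µL, for samples and standards alike. Humic substances can persist through purification, causing low counts and false negatives that BSA alone may hardly correct. Gene 32 protein binds single-stranded nucleic acids, probably aiding reverse transcription, and can raise an inhibited signal tenfold or more. Because supporting data are sparse and reports conflict, verify the benefit by spiking target RNA into extracts and water, with and without the protein. Residual delays above about two cycles require dilution or further cleanup.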